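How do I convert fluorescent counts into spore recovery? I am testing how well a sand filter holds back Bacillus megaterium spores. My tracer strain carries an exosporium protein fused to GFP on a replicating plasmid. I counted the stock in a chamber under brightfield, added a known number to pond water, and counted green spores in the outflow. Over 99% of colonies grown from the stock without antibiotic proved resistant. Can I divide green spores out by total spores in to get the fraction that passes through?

Not yet, because your input counts every spore while your output counts only fluorescent ones. A plasmid-borne fusion can leave many spores dark even at 99% marker retention. Those would pass through unseen and make the filter look better than it is. Resistance shows that a viable spore carried the marker, whereas fluorescence also needs expression in the mother cell, maturation, assembly and lasting attachment.

Pick a few hundred stock spores in brightfield, then score their fluorescence against an untagged control, using your outflow imaging settings. Calculate p = fluorescent spores / n, where n is the number scored, with standard error sqrt(p(1 − p)/n). The fraction passing is then green spores out / (p × total spores in). If p were one half, your original calculation would be twofold too low. This correction assumes that dark and green spores filter alike and that the label survives passage.

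For future runs, integrate one copy at a neutral chromosomal locus. Expect dimmer spores, with over 90% labeled. That expectation rests on exosporium proteins in one species, so measure p for every batch.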